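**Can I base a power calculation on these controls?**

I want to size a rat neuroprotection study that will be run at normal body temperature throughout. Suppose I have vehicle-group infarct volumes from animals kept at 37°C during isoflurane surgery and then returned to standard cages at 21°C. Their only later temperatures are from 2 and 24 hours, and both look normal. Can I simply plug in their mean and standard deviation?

Plugging them in could size your study around infarcts reduced by unnoticed cooling. Even vehicle rats can lose 2–3°C within about an hour of waking in such cages, so a two-hour reading can miss the bottom. That is known in hypertensive rats without stroke. Whether stroke alters it is unsettled, so don't assume fever compensated. Treat your numbers as provisional. Run pilot controls housed singly, with cages half over a 37°C mat for six hours, and measure core temperature from waking. Once they stay warm, base the calculation on those infarcts.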